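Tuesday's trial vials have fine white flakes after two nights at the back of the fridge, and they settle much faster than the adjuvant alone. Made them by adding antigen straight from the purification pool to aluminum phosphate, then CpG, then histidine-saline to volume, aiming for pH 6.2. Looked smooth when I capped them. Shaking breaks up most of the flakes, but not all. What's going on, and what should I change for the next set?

My best bet is that the vials froze. The back of a fridge can dip below zero, and freezing turns aluminum phosphate into fast-settling flakes that won't fully shake out. If your adjuvant-only vial sat right beside them, that is less likely, though neighboring vials don't always freeze together.

The next suspect is carryover from the purification pool. Cationic detergents or the amine oxide LDAO can precipitate CpG, which aluminum phosphate leaves mostly unbound, while diluting out urea, salt or detergent can bring the antigen out of solution. The third is charge: a positively charged antigen can complex CpG or bridge gel particles, and one near its isoelectric point may aggregate. Check the pool's recipe and measure the actual vial pH, since the pool buffer may have overwhelmed the histidine.

To tell these apart, leave a min/max thermometer where the vials were. Meanwhile, hold small samples of the full formulation, antigen alone, antigen plus CpG, pool buffer plus CpG, and antigen plus gel for two nights at a verified 2 to 8 °C, all at their final dilutions. If everything stays smooth, freezing is the likely answer. Otherwise, the simplest mixture that flakes identifies the problem. If the pool contains LDAO, also spin the gel-free CpG samples and compare their A260 with detergent-free CpG, since loss doesn't always occur and can be invisible.

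For the next set, exchange the antigen into about 10 mM histidine with 150 mM NaCl at pH 6.2, spin it, and remeasure the concentration. Dilute the gel in that buffer first, add antigen slowly with mixing, allow 30 to 60 minutes, and add diluted CpG last, so nothing meets at high concentration. Store the vials in a box on a middle shelf, away from the wall.

If the antigen alone still flakes, try 0.02% polysorbate 80 or a pH about a unit from its isoelectric point. If CpG is the trigger even without detergent, lower its concentration or add it just before use. Don't dose from Tuesday's vials, but keep one for settling comparisons.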